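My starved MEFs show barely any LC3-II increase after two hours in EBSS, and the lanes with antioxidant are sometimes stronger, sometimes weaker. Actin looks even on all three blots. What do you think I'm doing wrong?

My best bet is that you're measuring LC3-II without blocking its degradation. Starvation speeds up both its formation and its destruction in lysosomes, so after two hours in EBSS, MEFs can show flat or even lower LC3-II despite brisk autophagy. The antioxidant differences may just be noise around that small signal.

The quickest test is fed versus EBSS, each with and without 100 nM bafilomycin A1 for the full two hours. Chloroquine at 50 µM is an alternative. If the inhibitor adds more LC3-II in starved cells than in fed ones, your starvation works.

If you already use an inhibitor, or it doesn't help, check these in order:

- The blot may be losing LC3-II, which even actin won't reveal. Suspect this if bafilomycin barely strengthens the band. Use a 15% gel, 0.2 µm PVDF and 20% methanol, and wet transfer for about an hour at 100 V. Lyse directly in SDS sample buffer and avoid repeated thawing.
- Your fed cells may already be stressed, giving strong accumulation in both conditions. Use them at 60 to 70% confluence and refresh the medium about two hours beforehand.
- Starvation may be incomplete. Wash twice with warm EBSS and check that phospho-S6K (Thr389) largely disappears. Use EBSS with 2.2 g/L bicarbonate in 5% CO2 to hold the pH.

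Once that works, repeat all four conditions with and without antioxidant on one gel, in three independent experiments. Make the antioxidant fresh and keep pretreatment time constant. If it's NAC, adjust the stock to pH 7.4, since its acidity can affect autophagy. Normalise LC3-II to actin rather than LC3-I, and compare the increase caused by bafilomycin.

If the result is still unclear, try 30 minutes, one hour and four hours, or count LC3 puncta by immunofluorescence, again with and without bafilomycin. If your antioxidant consistently raises flux and is a superoxide dismutase mimic, such as propyl gallate or Tempol, it may be supplying hydrogen peroxide. Check whether catalase in the medium cancels the increase before ruling out a role for ROS.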